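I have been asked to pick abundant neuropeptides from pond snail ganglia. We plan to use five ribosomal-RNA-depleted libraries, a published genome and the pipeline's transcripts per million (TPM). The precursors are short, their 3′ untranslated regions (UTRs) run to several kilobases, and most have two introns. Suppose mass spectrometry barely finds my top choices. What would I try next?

Before blaming the extraction, I should ask what my number adds up. It covers a whole transcript, and I care about a small piece. Whenever other contributors share a total, the piece of interest looks bigger than it is. Gut fermentation cultures show this: acid carried in with a digested food gets booked as bacterial output.

My extra contributor would be UTR reads. In some ant peptide genes they swamp the coding reads, for reasons unknown, and lift a barely produced peptide up the TPM list. If snails do likewise, I would be hunting minor products and passing over major ones.

I would first open the alignments and compare UTR depth with coding depth, using transcripts of similar length as a reference. Then I would rerank on aligned bases per base of verified coding sequence, and check that reads cover each new leader's mature peptide. The missing peptides should sink if this is the explanation. If they stay high, translation, processing, stability and detection remain open.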